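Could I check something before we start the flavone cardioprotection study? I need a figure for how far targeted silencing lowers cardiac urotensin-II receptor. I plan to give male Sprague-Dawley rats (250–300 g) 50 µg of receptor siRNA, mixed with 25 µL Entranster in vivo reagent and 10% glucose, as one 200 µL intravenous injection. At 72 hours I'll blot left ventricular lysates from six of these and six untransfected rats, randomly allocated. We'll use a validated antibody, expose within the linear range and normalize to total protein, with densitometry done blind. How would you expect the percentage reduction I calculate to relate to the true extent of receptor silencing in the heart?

Your treated rats differ from the controls in receiving an injection, glucose, a carrier and double-stranded RNA, as well as the targeting sequence. None of those extras cancels against untransfected animals, so the question is whether they could move ventricular receptor protein appreciably. Carriers and siRNA can trigger innate immune responses, but your dose is only about 0.17 to 0.2 mg/kg, given once in roughly 1% of the blood volume. Any cytokine response should be small and largely over well before 72 hours. To mimic substantial knockdown, it would have to lower this receptor by tens of percent relative to total protein. That is unlikely, and inflammation tends to raise urotensin-II receptor expression, which would slightly understate silencing.

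The other consideration is what the lysate averages. Intravenous complexes tend to accumulate in liver, spleen and lung, and cardiac uptake may be modest and uneven between vessels and myocytes. Existing receptor also needs time to turn over, so protein loss can lag behind mRNA loss. These factors could limit the reduction you achieve, but the blot would still correctly report how much receptor remains, which is what matters for your cardioprotection study. With a validated antibody, linear exposure and total-protein normalization, the proportional measurement factors should cancel between groups.

I would expect your calculated percentage to approximate the true reduction in left ventricular receptor protein at 72 hours, within ordinary blot and animal variation, without substantial systematic inflation. Report it as the tissue-average reduction relative to untransfected rats, since it won't give the knockdown in any one cell type. A scrambled siRNA group with the same reagent would formally establish sequence specificity and is worth including when you test cardioprotection, but I would expect its receptor level to sit close to the untransfected value and leave your figure much the same.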